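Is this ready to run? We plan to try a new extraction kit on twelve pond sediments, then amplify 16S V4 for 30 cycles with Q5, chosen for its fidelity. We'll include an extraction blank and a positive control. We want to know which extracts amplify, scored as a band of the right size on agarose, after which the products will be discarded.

Best answer: Mixed templates and an enzyme picked on fidelity would ordinarily make me hesitate, because that rating covers only wrong bases. Incomplete products also prime on related templates, creating chimeras. Q5 can make considerably more of these than some less accurate enzymes, and many escape filtering. For a sequencing survey, you would compare enzymes on measured chimeras.

Your tubes will probably contain some too. But a V4 chimera is about as long as its parents, and forms only where real templates are being copied. It can't change whether an extract amplifies.

Go ahead with Q5 at 30 cycles, and score the bands against your two controls as planned.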